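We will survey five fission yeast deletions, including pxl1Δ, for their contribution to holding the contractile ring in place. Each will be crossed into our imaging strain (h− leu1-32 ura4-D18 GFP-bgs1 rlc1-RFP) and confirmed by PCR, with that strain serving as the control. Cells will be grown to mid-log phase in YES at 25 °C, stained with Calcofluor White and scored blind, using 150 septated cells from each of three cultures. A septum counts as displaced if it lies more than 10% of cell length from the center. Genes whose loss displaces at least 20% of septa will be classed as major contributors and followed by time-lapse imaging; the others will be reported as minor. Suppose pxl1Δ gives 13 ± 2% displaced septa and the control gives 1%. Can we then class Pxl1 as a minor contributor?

Sampling error is unlikely to change the class. With 450 septa scored, 13% is well below 20% and well above the control, and blind scoring limits bias. Septum position is an indirect record of ring position, since a ring can slide less than the cutoff or start in the wrong place. However, the survey defines its classes by displaced septa, so that limits the wording of the result without overturning it.

The harder step is from 13% in this strain to a statement about Pxl1. Every scored cell carries tags on Rlc1, a myosin light chain in the ring, and Bgs1, the glucan synthase that helps anchor it. Both act in the very process being tested. The control's 1% shows that the tags are tolerated when Pxl1 is present, but says nothing about their effect once it is gone. PCR confirmation and replicate cultures cannot reveal such an interaction, because all share the same background.

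The direction matters. If the tags weaken their proteins, they would probably exaggerate displacement, and the minor class would stand. If altered Bgs1 abundance or retention strengthens anchoring, or tagged Rlc1 reduces the pull on the ring, they could mask a larger defect. Neither effect has been demonstrated here, but a minor call ends follow-up, so masking would go uncorrected. Testing it is cheap, because Calcofluor scoring needs neither tag and the cross should already yield untagged segregants.

Pxl1 should therefore not yet be classed as minor. It is nearly certain that the imaging strain falls below the threshold, but only moderately likely that this transfers to untagged cells. Score untagged pxl1Δ and wild-type siblings alongside the tagged pair under the same conditions, and report Pxl1 as minor by this criterion if the untagged deletion also stays below 20%.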